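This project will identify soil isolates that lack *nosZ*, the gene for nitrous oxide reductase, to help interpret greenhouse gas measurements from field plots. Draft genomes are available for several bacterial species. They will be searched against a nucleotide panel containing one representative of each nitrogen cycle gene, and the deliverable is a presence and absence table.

Before accepting negatives for any species, we will screen a known *nosZ* carrier of that species under identical settings. We will also annotate the assemblies and verify candidates against a same-species reference. Unvalidated negatives will remain undetermined, because one representative may be too divergent to detect an entire species' copies. Hits for other genes or in relatives will not count as validation: ABRicate with VFDB, at 80% identity and 60% coverage, can deliver both yet miss *ail* throughout *Yersinia enterocolitica*. Our controls will establish whether this panel has a comparable gap.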